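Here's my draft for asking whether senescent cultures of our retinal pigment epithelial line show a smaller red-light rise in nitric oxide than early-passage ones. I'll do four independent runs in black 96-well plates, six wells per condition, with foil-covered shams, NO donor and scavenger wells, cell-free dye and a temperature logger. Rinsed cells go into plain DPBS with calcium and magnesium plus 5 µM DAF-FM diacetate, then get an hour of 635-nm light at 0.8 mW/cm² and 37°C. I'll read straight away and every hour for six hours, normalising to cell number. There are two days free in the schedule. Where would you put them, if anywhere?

Nitric oxide in these wells has to come from arginine through a synthase that needs NADPH, or from stores such as nitrite and nitrosylated proteins. After rinsing, the cells get plain DPBS, with neither glucose nor arginine, and remain there for an hour of light plus six hours of reading. Internal reserves may cover the beginning, but I would not assume they last seven hours, or last equally in senescent and early-passage cultures. A smaller rise could then reflect which culture starves first.

The dye makes this harder to spot. The diacetate must enter cells and be cleaved by esterases, and its reaction product accumulates irreversibly, so a plateau could mean that production stopped or that the cells failed. Injured cells can also leak dye or detach. Normalising to a final count would then divide signal accumulated by many cells among the few that remain.

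Several other worries are already covered. Heating at 0.8 mW/cm² should be slight, and the logger will show it. The dye absorbs very little at 635 nm, and cell-free wells address direct effects. Shams account for the greater autofluorescence of senescent cells and for repeated reading, while donor and scavenger wells test whether the signal tracks nitric oxide. But shams starve too, and subtracting them cannot recover a light response that starvation has removed. A donor supplies its own nitric oxide, so those wells could look convincing over failing cells.

I would put both days into one pilot of the medium, before the four runs. Take both ages through the full seven hours, lit and sham, in plain DPBS and in DPBS supplemented with glucose and arginine at their culture-medium concentrations, and compare attachment and viability at the start, middle and end. If the plain buffer preserves both cultures and gives the same time courses, keep the draft. If the buffers diverge, use the supplemented one throughout, and if cells deteriorate even there, end the readings at the last point when both ages were healthy.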